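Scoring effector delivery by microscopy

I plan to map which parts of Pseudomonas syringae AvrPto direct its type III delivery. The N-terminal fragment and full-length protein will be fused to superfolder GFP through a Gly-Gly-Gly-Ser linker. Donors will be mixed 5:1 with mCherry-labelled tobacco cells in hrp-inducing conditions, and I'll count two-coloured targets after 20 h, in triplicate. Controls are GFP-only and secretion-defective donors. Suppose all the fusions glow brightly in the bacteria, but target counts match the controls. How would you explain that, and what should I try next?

Bright donors show that the fusions are made and that their GFP has folded, but folding is itself a difficulty here. The type III needle has a channel only about 2 nm wide, so substrates must be unfolded and threaded through it. The export machinery handles natural effectors readily, but stalls on very stable domains. Superfolder GFP folds rapidly into an exceptionally robust barrel wider than the channel, and a four-residue linker does nothing to ease its unfolding. Because every construct carries this tag, the obstruction would affect them all and could easily abolish delivery. Failure of even full-length AvrPto, a well-established substrate, fits that explanation.

Detection is a second concern. Small amounts of effector dispersed in a large, autofluorescent plant cell could escape notice, and poor induction or contact would reduce the signal further. These effects could also produce a blank result, but improving them would not help while the cargo cannot leave the donor. The negative controls cannot separate these possibilities, because none demonstrates successful delivery.

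The likeliest explanation is therefore that sfGFP prevents export, and the counts say nothing about which parts of AvrPto direct delivery. The next step is to replace it with the short GFP11 peptide at the C-terminus, preserving the N-terminal signal, and to use tobacco cells expressing GFP1–10. Alternatively, C-terminal CyaA fusions give a sensitive, calmodulin-dependent cAMP readout in infiltrated leaves. Full-length AvrPto should first be shown to give a signal from wild-type but not secretion-defective donors, before fragments are compared. To confirm the diagnosis, supernatants from hrp-induced cultures can be blotted for sfGFP-tagged and small-epitope-tagged AvrPto, with a cytoplasmic protein as a lysis control. The small-tagged version should be secreted while the sfGFP fusion stays in the pellet.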